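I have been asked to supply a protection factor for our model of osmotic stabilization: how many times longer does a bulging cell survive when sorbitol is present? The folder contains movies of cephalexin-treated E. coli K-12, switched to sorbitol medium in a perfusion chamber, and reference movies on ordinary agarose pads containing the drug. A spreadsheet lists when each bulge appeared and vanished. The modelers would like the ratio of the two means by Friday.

These times arise when membrane pushes through a wall defect and swells as the defect widens. Total tension is pR/2, with p the turgor pressure and R the bulge radius, so growth leads to rupture, usually within a few minutes on pads. Even slow flow can pull a bulge off, after which it stops growing and lingers. Its lifetime then says little about the cell. The requested ratio would credit sorbitol with any delay caused by perfusion.

Above all, I need a new denominator. I will run the same chamber, flow rate, cephalexin dose and medium switch without sorbitol. Both conditions need frames at most two seconds apart, recorded long enough to follow bulges lasting tens of minutes.

Then I will rescore. Each clock starts when the fitted radius passes 0.2 μm, and in cells with several bulges I time the first to burst. A gap or independent movement marks detachment, after which I log bulge and body separately. Stalled growth earns a closer look. The clock stops at rupture, with the radius taken from the previous frame. Events shorter than one frame or one second, whichever is longer, get their own tally. Bulges that leave view or outlast the movie are censored.

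The modelers will get each condition's detached fraction and lifetimes with and without detached bulges. I will treat detachment as a competing outcome, since deleting those bulges preferentially removes long survivors. Lifetimes are roughly exponential, so I will bootstrap the intervals and use distribution-free comparisons. Any protection factor will be relative to the perfused control.

Evidence for the flow effect is limited, detachment's share is unknown, and this scoring is only a precaution. I will therefore plot radius against time for the longest survivors, looking for plateaus after separation. If attached control bulges also outlast those on pads, I will examine other platform differences and repeat with less flow.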